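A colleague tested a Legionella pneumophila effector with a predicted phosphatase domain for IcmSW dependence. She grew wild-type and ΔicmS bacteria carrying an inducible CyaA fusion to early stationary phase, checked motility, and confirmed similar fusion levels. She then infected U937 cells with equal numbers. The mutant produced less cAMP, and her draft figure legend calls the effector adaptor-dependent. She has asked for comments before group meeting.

Repeat the assay with late exponential cultures before keeping that legend. Her matching was careful, but entry into stationary phase is when ClpAP removes DotL from cells lacking IcmS. With less coupling protein, the mutant exports even independent effectors poorly. Her result could reflect adaptor dependence, a depleted apparatus, or both, and a fusion blot cannot distinguish them.

She should first follow DotL in hourly samples of both strains. She can then start IPTG in early exponential phase, so that about 2.5 hours of induction ends while the cultures are still growing and mutant DotL is undiminished. Peak motility is unnecessary, as Dot/Icm functions before then.

The repeat also needs RalF as an independent control, SdeA as a dependent one, and a secretion-deficient strain for background. After background subtraction, the mutant-to-wild-type ratio should be about one for RalF and much smaller for SdeA. If her effector remains low under those conditions, the legend is supported. No established correction factor can salvage the original readings, although testing RalF at both harvest times would estimate the bias.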